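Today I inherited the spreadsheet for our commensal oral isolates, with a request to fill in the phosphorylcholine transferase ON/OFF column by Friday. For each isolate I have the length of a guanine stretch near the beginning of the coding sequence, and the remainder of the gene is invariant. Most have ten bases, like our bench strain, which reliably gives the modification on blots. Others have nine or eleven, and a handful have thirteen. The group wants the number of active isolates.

I can predict ON for ten and OFF for the frameshifted nine and eleven. Thirteen tempts me because the frame survives, but it encodes an extra glycine, and that alone can silence a transferase. With evidence from just one enzyme, I cannot assume either outcome. I will note "in frame, function unresolved", leave those binary cells empty and keep them out of the ON total. Filling them will take denaturing blots of several independent thirteen-base isolates, with active and frameshifted controls, rechecked lengths and confirmation that the target protein is expressed.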